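Does getting the same answer twice make it dependable? Two groups of listeners can point to the same network layer as the best model of an auditory region, while a metric that reweights the network's features points to another.

Stored rabbit sera can also reproduce their potency against parasites, while newly immunized animals give a different value for the identical vaccine. Nobody knows why. In both cases, the successful repeat leaves an important source of variation untouched.

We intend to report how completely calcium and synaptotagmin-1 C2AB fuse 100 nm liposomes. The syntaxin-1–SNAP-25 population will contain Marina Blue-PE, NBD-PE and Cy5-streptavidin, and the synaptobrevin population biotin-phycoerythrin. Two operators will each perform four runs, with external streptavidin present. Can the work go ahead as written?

A second operator, like a second listener group or a reassay, changes nothing about the underlying setup. Here the untouched factor is labeling direction. This direction tends to give low signals with C2AB, so both operators could confidently conclude that little fuses.

Add the opposite direction first, since lipid mixing and leakage-protected content mixing may both be far stronger in it. Put the dyes, at 1.5 mol% each, and Cy5-streptavidin in synaptobrevin liposomes, and phycoerythrin in their partners. Match these to the original batches in size, lipid, protein and probe spectra, and have each operator run both pairs. A gap exceeding the variation between independent preparations means that both results should be shown, with neither called the extent of fusion.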